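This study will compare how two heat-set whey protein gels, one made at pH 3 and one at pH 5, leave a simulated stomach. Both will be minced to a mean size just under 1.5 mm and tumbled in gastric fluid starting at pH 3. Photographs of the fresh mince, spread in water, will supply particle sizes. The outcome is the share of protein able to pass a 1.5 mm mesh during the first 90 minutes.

Passage will be measured by sieving, because the photographs overpredict it for the pH 3 gel. About a fifth of its nitrogen stays behind from 30 to 90 minutes, whereas similarly sized pH 5 mince passes completely. Clumping is a possible, unconfirmed cause.

We will sieve duplicate digests at each time, including early ones, and rinse each with the same small volume of water. Percentage passage is 100 × (filtrate nitrogen − enzyme and fluid blank) / fresh mince nitrogen. Wherever this disagrees with the image prediction, we will report the sieve value together with the digestion method.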